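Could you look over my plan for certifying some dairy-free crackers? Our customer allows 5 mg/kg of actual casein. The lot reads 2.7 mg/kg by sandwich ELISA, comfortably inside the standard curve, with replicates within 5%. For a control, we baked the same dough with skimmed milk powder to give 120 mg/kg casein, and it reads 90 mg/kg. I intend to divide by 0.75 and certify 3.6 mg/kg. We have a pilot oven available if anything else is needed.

Your control contains 24 times the limit, so it says little about recovery where your decision lies. Recovery from baked food can shrink as concentration falls. For egg in cookies, it can drop from about 80% near 100 mg/kg to about 40% at a few mg/kg. The evidence is narrow and casein may differ, but your lot fails at any recovery below 2.7/5, or 54%. Tight replicates cannot exclude that, and the kit's standards were never baked in your crackers. Hold the lot and proceed as follows.

1. Make a blank dough and doughs aimed at 2.5, 5, 10 and 25 mg/kg casein in the finished cracker. Dilute the milk powder in flour first so that it spreads evenly, and bake as in production. These are incurred references, meaning that the allergen goes through the process.

2. Weigh each baked batch. Its true concentration is milligrams of casein added divided by kilograms of finished crackers.

3. Extract every level several times alongside the lot. Divide each spiked level's mean reading by its true concentration to obtain recovery. Use one factor only across levels where recovery is demonstrably flat.

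4. Otherwise, find the reference readings y1 and y2 on either side of your sample reading y. With true concentrations c1 and c2, content is c1 + (y − y1)(c2 − c1)/(y2 − y1). Do not extrapolate below the lowest spiked reference.

5. Check the curve with a separate 5 mg/kg batch made from a fresh premix. Certify only if the lot reads below that batch by more than the measurement uncertainty.

Do not count on routine LC-MS/MS as a shortcut, since its detection limit in crackers may be too high. Had the customer specified an uncorrected kit reading, no correction would apply, but a limit on actual casein requires this work.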